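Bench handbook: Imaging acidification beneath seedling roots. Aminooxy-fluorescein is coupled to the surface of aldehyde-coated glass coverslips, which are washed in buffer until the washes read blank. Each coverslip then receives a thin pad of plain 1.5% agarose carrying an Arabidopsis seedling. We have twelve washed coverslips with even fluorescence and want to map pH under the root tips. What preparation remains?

Blank washes can mislead when agarose itself has been reacted with dye, because the gel can retain unreacted label for weeks. Such material needs dissolution in DMSO followed by acetone precipitation and soaking. Here the reaction took place on nonporous glass, which was washed before it met any agarose. No gel was present to hold the excess, so ordinary washing is appropriate.

1. Rinse once in growth medium, so that leftover wash buffer does not mask acidification.
2. Calibrate a coverslip under pads equilibrated at known pH values, because attachment to a surface can shift the dye's response.
3. Record green emission with excitation near 490 and 440 nm. Subtract backgrounds and divide the first image by the second to cancel differences in coating density.
4. Mount the seedling and image with the same settings, keeping exposures short to limit fading.
5. Convert the ratios to pH with the calibration curve, and include a root-free pad to reveal drift. Report the values as pH at the glass surface, since that is where the indicator sits.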